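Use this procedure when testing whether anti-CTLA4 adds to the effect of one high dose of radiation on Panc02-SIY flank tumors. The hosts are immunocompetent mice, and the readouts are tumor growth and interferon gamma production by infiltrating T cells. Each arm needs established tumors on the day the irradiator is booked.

1. Always include undepleted, size-matched, identically treated mice. Briefly suppressing immunity at implantation abolishes this combination's cures in some models, sometimes despite recovered blood counts.
2. Only if take is poor, inject 200 µg depleting anti-CD8 intraperitoneally on day 0. This secures engraftment of at least one antigenic pancreatic line.
3. Wait about three weeks and confirm CD8 recovery, because treating during depletion can prevent cures. Failure after this wait is possible but undemonstrated.
4. Stain both groups' tumor-specific CD8 infiltrates for CD103, since counts can conceal missing resident cells.
5. Reject the combination only if undepleted mice also fail to benefit.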